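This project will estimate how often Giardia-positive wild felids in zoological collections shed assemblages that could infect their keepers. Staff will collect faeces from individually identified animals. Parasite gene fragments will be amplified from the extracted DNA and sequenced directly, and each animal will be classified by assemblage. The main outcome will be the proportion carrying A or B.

The outcome depends on finding A or B in animals that may also carry a feline assemblage. In pet cats, B can appear at glutamate dehydrogenase (GDH) despite clean F at 18S and β-giardin, more plausibly through assay selectivity than through haphazard amplification of scant DNA. We will anticipate this in wild felids and check for it.

All samples will receive all three assays, irrespective of agreement, with 18S covering the 5′ positions diagnostic for F. We will count any assemblage found at any locus and repeat discordant samples with blanks.

Before interpreting negatives or commissioning deep sequencing, we will challenge each assay with pure B and with B and F mixtures at several ratios and dilutions in felid faecal extract, using replicates and blanks. Reproducible recovery will support non-detection down to the tested ratio. Otherwise, status will remain undetermined while we try a replacement assay for regular losses or further replicates for erratic ones.

We will publish the proportion as a minimum, with each animal's sequenced loci listed.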